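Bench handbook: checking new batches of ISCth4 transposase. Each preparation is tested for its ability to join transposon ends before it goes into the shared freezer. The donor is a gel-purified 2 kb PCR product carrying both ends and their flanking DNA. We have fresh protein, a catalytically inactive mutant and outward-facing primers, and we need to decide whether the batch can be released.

Junction bands arise when the enzyme joins one strand of the two ends, creating a template for outward-facing primers. Supercoiled donor can suppress this step and needs cutting beforehand, but a PCR product is already linear. Use it as supplied.

1. Incubate it with submicromolar transposase, because concentrated protein can aggregate.
2. Run the inactive mutant alongside to expose PCR artifacts.
3. Amplify, expecting both primer-to-end distances plus 6–8 base pairs.
4. Sequence cloned products, because size alone can mislead, and release the batch if it makes true junctions.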